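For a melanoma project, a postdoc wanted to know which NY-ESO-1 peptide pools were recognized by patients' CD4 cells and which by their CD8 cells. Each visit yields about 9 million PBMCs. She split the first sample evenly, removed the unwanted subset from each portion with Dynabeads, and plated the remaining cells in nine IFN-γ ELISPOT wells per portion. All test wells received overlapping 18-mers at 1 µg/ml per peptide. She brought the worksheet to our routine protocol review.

Put the whole sample through one anti-CD8 selection, then test the bead-bound cells at 3.3 µg/ml per peptide and the unbound cells at 0.33 µg/ml. This provides 18 wells per subset instead of nine. CD8 cells carrying beads produce about as many spots as CD4-depleted PBMCs, even with no antigen-presenting cells added, so discarding them wastes scarce material.

Keep the selection in this direction. CD4 cells isolated on beads may give threefold fewer spots, perhaps for lack of accessory cells. Also drop the shared dose. CD8 responses to 18-mers weaken below about 3 µg/ml, yet raising every well to that level could reduce CD4 counts to around a third.

For the next sample, proceed as follows.

1. Count the PBMCs and adjust to 6 million/ml in PBS containing 2% serum, which means 1.5 ml for 9 million.
2. Mix in five to ten washed anti-CD8 Dynabeads for each expected CD8 cell, and rock at 4°C for 20 minutes.
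3. Draw off the supernatant on the magnet, repeat to remove stray beads, and spin down this CD4 fraction.
4. Give the bead-bound CD8 fraction two washes without detaching it.
5. Take up each fraction in a volume of medium, in ml, equal to the starting count divided by 5 million, here 1.8 ml.
6. Dispense 100 µl per well, add peptides to the final concentrations above, and incubate for 24 hours. Express counts per 500,000 starting PBMCs.

Pilot this first, because it rests on one laboratory's experience, the CD4 penalties are rough, and borderline CD8 responses might be missed. In known responders, compare bound CD8 cells against CD4-depleted PBMCs from equal inputs, and titrate both fractions with DMSO held constant. Confirm CD8 removal above 95% if a cytometer is available. Include common viral CD8 epitopes as a control, accepting that some people will not respond.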